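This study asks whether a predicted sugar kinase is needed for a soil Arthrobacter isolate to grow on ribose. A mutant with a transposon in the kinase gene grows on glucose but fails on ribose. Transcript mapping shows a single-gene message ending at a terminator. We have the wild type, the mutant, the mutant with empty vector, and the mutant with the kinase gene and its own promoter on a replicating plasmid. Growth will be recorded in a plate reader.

Rescue can be misleading when an insertion silences later genes in an operon, because the plasmid may recombine with the chromosome and restore their expression too. This kinase gene is transcribed alone, so there are no such genes. Even if recombination repaired the locus, it would restore only the gene under test. We will use the standard complementation comparison, without downstream expression assays or integration mapping.

1. Confirm the insertion site by PCR and sequence the plasmid insert. Pick three separate transformants for each plasmid.

2. Grow starter cultures in glucose minimal medium, keeping selection on the plasmid-bearing strains. Wash the cells twice in medium without a carbon source.

3. Inoculate ribose medium and glucose medium at the same starting density. Include uninoculated blanks and inoculated wells without carbon, and distribute the strains across the plate.

4. Record optical density until the wild type reaches stationary phase. Repeat on three days with fresh starters.

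5. Subtract the blanks. Estimate growth rate as the slope of the natural logarithm of optical density against time during exponential growth, and record final density. Report cultures that never exceed the carbon-free control as showing no growth.

6. Average technical wells within each culture. Compare the complemented strain with the empty-vector strain, accounting for day, and report the difference with a confidence interval. Also report how closely it approaches the wild type. Use the glucose curves to identify any general cost of carrying the plasmid.

If the kinase plasmid restores growth on ribose and the empty vector does not, we will conclude that loss of this gene caused the defect. Partial recovery will be reported as such, since plasmid expression may differ from the native level. If there is no recovery, we will check that the construct is expressed and consider a second mutation elsewhere.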